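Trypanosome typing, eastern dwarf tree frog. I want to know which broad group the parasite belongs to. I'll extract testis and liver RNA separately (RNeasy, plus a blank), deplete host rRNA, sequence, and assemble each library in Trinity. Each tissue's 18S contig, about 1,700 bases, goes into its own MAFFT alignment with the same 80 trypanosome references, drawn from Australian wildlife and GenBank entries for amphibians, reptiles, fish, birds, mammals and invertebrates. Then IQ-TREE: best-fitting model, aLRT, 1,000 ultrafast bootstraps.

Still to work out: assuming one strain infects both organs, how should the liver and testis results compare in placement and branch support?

I picture the parasite circulating through liver and testis. Its expression may shift with its surroundings or during dissection, but its 18S sequence stays the same, so both extracts receive essentially the same molecule.

Host rRNA depletion could remove some of that RNA, leaving the less infected organ with a poorer assembly. But both contigs are about 1,700 bases, and a few errors or differing ends would weigh little against the many substitutions separating broad groups.

Could my references misplace it? They would have to omit its whole lineage, which seems unlikely with 80 sequences spanning these hosts, including amphibians. A missing close relative could change its nearest neighbour, but would affect both trees equally.

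I therefore expect the same placement for liver and testis, most likely among the frog trypanosomes of the aquatic clade, with very similar aLRT and bootstrap values. Separate alignments and stochastic searches may shift support by a few points, or more at weak nodes, without implying any tissue difference. With a clean blank, agreement confirms consistent sequence recovery, though it is effectively the same phylogenetic evidence analysed twice. Aligning the two contigs directly should show near identity.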